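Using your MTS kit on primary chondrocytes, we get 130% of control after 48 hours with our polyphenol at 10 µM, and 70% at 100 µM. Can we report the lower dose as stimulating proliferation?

Not on this result alone. MTS measures reducing activity, and many polyphenols reduce tetrazolium directly, so 130% need not mean more cells. I would check these explanations in order:

1. The compound may be generating colour itself. Incubate each concentration in medium without cells for 48 hours, then add MTS as usual. A reading above the vehicle blank shows interference. To minimise it, rinse the cells and add fresh medium before the reagent, typically 20 µL per 100 µL for one to four hours. The drop at 100 µM does not exclude interference, which could be masking greater toxicity.

2. Each cell may be more metabolically active, since polyphenols can alter mitochondrial activity and redox balance. Count Hoechst-stained nuclei or measure DNA in washed parallel wells. If MTS stays high after washing but cell number is unchanged, the effect is metabolic or due to retained compound.

3. The controls may be reading low. Match the solvent concentration in every well, ideally at 0.1% DMSO or less, and keep samples and controls out of the edge wells, where evaporation is greatest.

4. There may really be more cells. Confirm this with counts at treatment and at 48 hours, plus EdU incorporation to distinguish division from better survival. Primary chondrocytes cycle slowly, so try 10 µM EdU for the final 24 hours.

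The quickest approach is one experiment comparing cell-free, washed and unwashed wells alongside nuclear counts, at 1, 3, 10, 30 and 100 µM. If counts and EdU both rise, ideally in cells from at least three donors, you can report proliferation. In that case, also check collagen II and aggrecan against collagen I, because dividing chondrocytes often dedifferentiate.

For now, you can say that the MTS signal was 130% of control at 10 µM, noting that interference has not been excluded.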